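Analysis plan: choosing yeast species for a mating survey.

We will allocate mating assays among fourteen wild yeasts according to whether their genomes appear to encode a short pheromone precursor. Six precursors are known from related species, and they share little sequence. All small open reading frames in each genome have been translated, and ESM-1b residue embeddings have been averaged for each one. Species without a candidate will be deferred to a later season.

Rank candidates by ascending Manhattan distance, Σ|qᵢ − xᵢ|, between unnormalized query and candidate vectors. Raw Euclidean distance is an acceptable substitute. Cosine similarity, which ignores magnitude, can bury a true precursor for all six queries in a background this large, causing us to defer the wrong species. Unit normalization makes Euclidean ranking equivalent to cosine and will be disabled.

Support for this choice comes from bacterial peptides and varies among labs. No species will be deferred until our chosen metric places known precursors in one another's top five against an entire genome, excluding self-matches.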